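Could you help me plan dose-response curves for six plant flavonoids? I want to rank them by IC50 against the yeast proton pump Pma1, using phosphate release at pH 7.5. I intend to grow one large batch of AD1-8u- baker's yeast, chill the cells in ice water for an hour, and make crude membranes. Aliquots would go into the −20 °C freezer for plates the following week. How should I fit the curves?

Secure an active pump first. In crude AD1-8u- membranes, that hour of starvation plus −20 °C storage makes Pma1 undetectable at pH 7.5, so your curves would describe background or noise. Harvest without starvation on each assay day, and never freeze the membranes. At every dose, subtract the rate with 40 µM oligomycin plus 400 µM vanadate from the rate with oligomycin alone. Confirm that this difference clearly exceeds replicate scatter in solvent controls. Then express each dose as a percentage of those controls, fit logistic curves and rank the IC50 values.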